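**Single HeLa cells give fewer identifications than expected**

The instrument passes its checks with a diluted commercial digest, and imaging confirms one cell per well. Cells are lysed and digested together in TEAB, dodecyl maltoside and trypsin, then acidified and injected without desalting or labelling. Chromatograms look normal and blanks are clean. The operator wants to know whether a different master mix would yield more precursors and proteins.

**Remedy:** Add fresh DTT to the mix, initially at 1 mM, and search with cysteine unmodified. Use no alkylating agent.

**Cause:** Without a reductant, cysteine peptides remain linked or oxidize and escape identification. Instrument tuning cannot correct this, and a commercial standard, usually already alkylated, will not reveal it. DTT frees the thiols, and acid then preserves them.

**Preparation:** Use 1 µL per cell, containing the DTT, 100 mM TEAB (pH 8.5), 0.01% dodecyl maltoside and 3 ng/µL trypsin. Include 1.5 ng/µL Lys-C to limit missed cleavages. Incubate covered for two hours at 50 °C, immediately add 3 µL of 0.5% TFA, and keep cold until injection.

**Confirmation:** The gain can approach a fifth more precursors, but it is inconsistent across laboratories. Test 0, 0.5, 1 and 2 mM on one plate, matching cell sizes, randomizing injections and disabling match-between-runs. Keep the lowest dose that maximizes cysteine identifications without harming totals or cleavage.

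**If it fails:** When cysteine peptides are absent, look for fixed carbamidomethylation, then stale DTT. When they dwindle over successive injections, check acidity and queue time.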